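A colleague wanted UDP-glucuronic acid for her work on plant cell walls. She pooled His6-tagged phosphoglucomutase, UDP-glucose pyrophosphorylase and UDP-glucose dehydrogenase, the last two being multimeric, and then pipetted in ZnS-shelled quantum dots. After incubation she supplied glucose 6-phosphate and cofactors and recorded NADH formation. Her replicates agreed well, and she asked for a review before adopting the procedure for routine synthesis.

Rates from particle-bound cascades can depend on assembly history, because tagged multimers cross-link ZnS surfaces quickly and tightly, probably fixing their neighbors. Pooling therefore may have cost her flux. She should start with buffered dots and add mutase, pyrophosphorylase and dehydrogenase in that order, 10 minutes apart. Working backward should be slower than pooling. For a likely further gain, she should alternate thirds of the dots with successive enzymes, keeping that spacing. The evidence is limited and mixed, so she should test both against her original, in triplicate at equal concentrations.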